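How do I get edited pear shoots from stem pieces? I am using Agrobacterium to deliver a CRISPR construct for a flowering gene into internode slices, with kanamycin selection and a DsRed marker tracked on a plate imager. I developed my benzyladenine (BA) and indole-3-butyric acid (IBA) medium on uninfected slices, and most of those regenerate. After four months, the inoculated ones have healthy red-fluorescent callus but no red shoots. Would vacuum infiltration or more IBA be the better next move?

**Best answer:** Try a different auxin first, and test it on inoculated slices under selection. Lasting DsRed shows that DNA is getting in. Your medium was chosen for cells facing neither infection nor antibiotics, and transformed cells may need other hormones, for reasons that are not understood. Related auxins are not interchangeable, so every dose of IBA might fail.

1. Keep your basal medium and explant type, and use infection conditions that give durable fluorescence with little necrosis. An OD600 of 0.8 and 72 hours of co-cultivation are reasonable defaults.
2. Compare indole-3-acetic acid (IAA) with IBA at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, crossed with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. Coarser spacing can miss the response. Include your present recipe. The grapevine starting point of 2.5 BA with 0.4 IAA rests on little evidence, so pear needs its own screen.
3. Use about 3/p slices per treatment for a 95% chance of at least one shoot at rate p. For 2%, that means 150, divided among at least four plates and several infections.
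4. Hold every slice on its assigned hormones from preculture right through shoot formation. Do not return it to the old medium.
5. Wash with timentin after co-cultivation, then use 150 mg/L timentin and 50 mg/L kanamycin, replating fortnightly. Check that this selection level suits pear and suppresses uninoculated slices.
6. Try two weeks of darkness followed by about four of light for budding.
7. Rank treatments by independent red shoots per inoculated slice. Total signal on the imager would reward callus.
8. Elongate stunted buds on the explant for about five weeks in darkness, then try rooting under selection with 0.05 mg/L naphthaleneacetic acid. You may lose most of them.
9. Verify plants by transgene PCR, negative vir PCR and Southern blotting, then genotype the edit. Report plants separately from buds, and budget for no more than about 2% recovery.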